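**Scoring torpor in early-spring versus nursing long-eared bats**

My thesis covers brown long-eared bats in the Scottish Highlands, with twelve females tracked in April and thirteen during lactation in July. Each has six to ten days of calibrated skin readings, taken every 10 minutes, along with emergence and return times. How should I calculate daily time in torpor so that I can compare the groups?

Bats in cool places can have cold skin for days, sometimes right up to takeoff, so their warm readings come at no dependable time. Using either the mode or the pre-emergence value as "normal" could erase much of your April torpor.

Sort all good readings from one female, take the value 80% of the way up, and subtract 3°C. She is torpid whenever at least two successive readings are below the result. Count those minutes between her last return and next emergence, or midnight to midnight if she skips flying. Drop days with over 60 minutes lost.

Don't trust the totals until you've seen both lines on every trace. An April female who was warm for less than about a fifth of the time will still get a cold reference. Watch for cutoffs in the twenties, cold stretches left unscored, and lower cutoffs in April than July. Include those females, but say their durations are minimum estimates.

The recipe hasn't been validated against metabolism, so raise the percentile, vary the margin and try omitting them. Check your seasonal difference against daily minimum temperature too.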